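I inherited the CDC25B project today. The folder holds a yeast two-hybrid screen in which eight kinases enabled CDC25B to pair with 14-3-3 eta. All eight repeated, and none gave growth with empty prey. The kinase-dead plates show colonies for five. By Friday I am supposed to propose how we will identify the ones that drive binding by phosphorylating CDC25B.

I'm tempted to strike those five, but a kinase could physically link the partners and phosphorylate CDC25B too. If the link suffices for colonies, I'd never see catalysis disappear. They stay undetermined.

I'll propose testing all eight in human cells, comparing active, dead and vector conditions at matched expression. I need two numbers for CDC25B: phosphostain over total protein after immunoprecipitation, and bound over input in a 14-3-3 pull-down. Wherever active kinase pushes both past both controls, beyond replicate noise, I have a candidate, whichever way its mutant plate went.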